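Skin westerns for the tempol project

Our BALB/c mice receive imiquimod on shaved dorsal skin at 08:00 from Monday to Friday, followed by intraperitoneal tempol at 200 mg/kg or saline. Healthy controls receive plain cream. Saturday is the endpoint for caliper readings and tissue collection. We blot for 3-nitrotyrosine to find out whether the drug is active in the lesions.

1. Take Saturday's caliper readings first, so that acute dosing cannot affect them.
2. **Inject again and euthanize 30 minutes later.** Friday's dose will no longer show on the blot, because nitration rebounds within a day even in improving lesions. Use separate mice for readouts that the extra dose could alter.
3. Alternate saline and tempol mice ten minutes apart, matching time since cream, and snap-freeze each sample on excision. This keeps the intervals comparable.
4. To assess persistence, also collect both treatments 24 hours after dosing, as early samples cannot show duration.
5. Lyse in 2% SDS with protease inhibitors and load about 50 µg. Measure full lanes against GAPDH, because nitration affects many proteins.
6. Check that saline-treated lesions exceed healthy skin, so that there is an increase to suppress, and then compare treatments at each time.
7. Record the interval with the result. Thirty minutes has only limited support and may not be the peak, so pilot several times if you change the dose.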